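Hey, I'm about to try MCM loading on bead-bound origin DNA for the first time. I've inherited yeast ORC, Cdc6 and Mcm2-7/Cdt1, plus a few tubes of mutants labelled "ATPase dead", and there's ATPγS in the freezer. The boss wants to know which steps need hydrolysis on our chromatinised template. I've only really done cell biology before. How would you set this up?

Get wild-type loading working on naked DNA first, comparing ATP with ATPγS, then add chromatin and finally the mutants. Your readout is salt resistance: recruited MCM survives a gentle wash, but only loaded MCM survives high salt.

Try 40 µl reactions with about 1 pmol of bead-bound DNA, 50 nM ORC, 50 nM Cdc6 and 100 nM Mcm2-7/Cdt1. Use 25 mM HEPES pH 7.6, 100 mM potassium acetate, 10 mM magnesium acetate, 0.02% NP-40, 5% glycerol, 1 mM DTT and 3 mM nucleotide. Shake for 30 minutes at 30°C, split, wash with either reaction buffer or buffer containing 0.5 M NaCl, and blot for MCM, ORC, Cdc6 and Cdt1. Include a no-ORC control. ATP should give salt-resistant MCM, while ATPγS should stall at recruitment.

Next, run naked and chromatinised DNA side by side, blotting low-salt samples for H3 too. Wash out ATP and remodellers left from chromatin assembly, since ATPγS would also inhibit remodelling and confuse the result.

ATPγS affects every ATPase at once, so assign steps by swapping in one mutant at a time. On naked DNA, expect many MCM ATPase mutants to impair loading, while ORC and Cdc6 hydrolysis mutants can still load. Find out exactly what is in those tubes first: Walker A mutations usually disrupt binding, whereas Walker B and arginine finger mutations mainly affect hydrolysis. Confirm any interesting defect with a fresh prep. If a mutant still loads, ask whether it has been tested in a single-turnover assay before calling its hydrolysis dispensable, since a protein that splits one ATP and keeps the products can look "dead" in routine assays.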